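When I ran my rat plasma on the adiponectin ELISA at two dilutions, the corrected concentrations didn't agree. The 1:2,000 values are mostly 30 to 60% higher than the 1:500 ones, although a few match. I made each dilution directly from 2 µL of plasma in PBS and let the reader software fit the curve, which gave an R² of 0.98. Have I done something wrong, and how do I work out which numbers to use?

My best bet is that the 1:500 wells are too near the top of the curve, where the signal flattens and concentrations can be underestimated. That would favor the 1:2,000 values, but I wouldn't report either set yet.

Start by comparing the raw absorbances with your standards. If the mismatched samples are the high ones and the matching samples are low, you have your explanation. Check the fit too, because an R² of 0.98 can hide large errors, and the software may have drawn a straight line. Refit with a four-parameter logistic, unless the kit specifies otherwise, and check that the standards back-calculate to within 80 to 120% of their nominal values. This alone may rescue the plate.

If the gap persists with both dilutions in the middle of the curve, suspect the diluent or pipetting. Plain PBS lacks the protein and other additives in the kit diluent, so samples can behave differently from standards. With 2 µL, a droplet on the outside of the tip also makes a large error, although that usually gives scatter rather than a consistent bias.

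Next time, use kit diluent and dilute in steps. Put 10 µL of plasma into 490 µL for 1:50, then 25 µL of that into 975 µL for 1:2,000, mixing well and changing tips. First run three or four samples, including high and low ones, in duplicate at 1:500, 1:1,000, 1:2,000, 1:4,000 and 1:8,000. Choose a dilution within the range where corrected values agree to about 20%.

If 1:2,000 lies in that range and the new results match your refitted originals, keep your 1:2,000 data. Otherwise, rerun everything at the chosen dilution, rather than averaging the two sets. If the values never level off, send the dilution series to the manufacturer before using more plasma.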